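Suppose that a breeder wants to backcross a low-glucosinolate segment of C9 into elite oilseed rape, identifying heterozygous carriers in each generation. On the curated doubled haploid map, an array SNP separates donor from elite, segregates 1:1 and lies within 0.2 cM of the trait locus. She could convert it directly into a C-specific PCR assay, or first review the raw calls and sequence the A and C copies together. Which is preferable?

Recombination between marker and trait is a minor risk at 0.2 cM. More important is that a signal is being transferred to a more selective assay before anyone knows its source. In a duplicated genome, one apparent allele may be the sister locus, probably detected because the proper target is absent. Greater selectivity then removes that signal altogether.

If the donor lacks this part of C9, its array "allele" probably comes from the A subgenome. A C-specific assay would see only the elite allele in heterozygotes, and the breeder would discard the very plants she wants.

The second course is better, since a marker can distinguish parents and segregate perfectly from within a segment that one of them has lost. She should order all markers physically, including rejects, and seek neighbours that fail jointly in one parent and the same half of the lines. She should then Sanger sequence both parents with shared primers flanking A/C differences. Double peaks in both, with normal neighbours, support direct conversion. A failed block and A-only peaks suggest loss. In that event she should locate the borders with long reads, confirm them by PCR and sequencing, and select with a junction assay validated on known heterozygotes.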